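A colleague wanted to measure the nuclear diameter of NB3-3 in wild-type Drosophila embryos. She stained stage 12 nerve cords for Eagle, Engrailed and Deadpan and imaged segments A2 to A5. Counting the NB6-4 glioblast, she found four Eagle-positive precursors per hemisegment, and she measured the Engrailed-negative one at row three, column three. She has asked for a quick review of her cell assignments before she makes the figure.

Her assignments are sound. Choosing NB3-3 by position goes wrong in the thorax, where a fifth Eagle-positive neuroblast, the Msh-positive cell provisionally named NB3-4, takes the expected place and NB3-3 is its Msh-negative lateral neighbour. Her images, however, all come from A2 to A5 of wild-type embryos, which lack that extra cell. Four is the correct count there, and the Eagle-positive, Engrailed-negative neuroblast at row three, column three is NB3-3. She needs no additional Msh stain and can plot the diameters as measured, giving the stage and segments in the legend.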